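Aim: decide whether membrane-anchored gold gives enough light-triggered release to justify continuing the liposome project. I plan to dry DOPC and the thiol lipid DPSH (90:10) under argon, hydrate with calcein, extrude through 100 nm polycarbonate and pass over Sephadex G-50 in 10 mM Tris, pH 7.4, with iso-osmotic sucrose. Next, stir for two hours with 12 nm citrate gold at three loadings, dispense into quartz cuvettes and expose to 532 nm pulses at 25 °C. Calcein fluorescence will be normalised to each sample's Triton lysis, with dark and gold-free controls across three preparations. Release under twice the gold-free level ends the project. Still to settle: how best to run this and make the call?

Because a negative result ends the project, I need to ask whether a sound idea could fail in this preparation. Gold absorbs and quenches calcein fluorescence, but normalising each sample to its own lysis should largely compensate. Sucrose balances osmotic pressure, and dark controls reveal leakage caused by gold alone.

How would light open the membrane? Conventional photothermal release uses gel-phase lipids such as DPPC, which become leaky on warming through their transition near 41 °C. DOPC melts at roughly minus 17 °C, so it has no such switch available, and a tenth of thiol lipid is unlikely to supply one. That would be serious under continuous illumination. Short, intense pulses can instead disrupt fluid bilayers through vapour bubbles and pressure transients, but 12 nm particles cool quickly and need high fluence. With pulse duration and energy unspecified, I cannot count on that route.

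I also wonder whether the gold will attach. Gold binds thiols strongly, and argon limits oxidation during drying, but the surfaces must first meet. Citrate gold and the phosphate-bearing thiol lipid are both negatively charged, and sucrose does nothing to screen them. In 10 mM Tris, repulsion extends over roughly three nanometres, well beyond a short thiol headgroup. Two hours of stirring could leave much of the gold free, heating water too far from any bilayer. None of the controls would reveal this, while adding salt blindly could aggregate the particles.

Which of these has to be settled first? Whether the available pulses can open a fluid bilayer is what the experiment is meant to find out, and it can only do so once gold sits on the membrane. Switching to DPPC would leave the same negative surface, and a binding check alone would probably just tell me that coupling had failed. I need to remove the barrier. Positive vesicles would draw citrate gold in and hold it within reach of the thiols, with no extra salt.

I would therefore replace some DOPC with cationic DOTAP, enough to outweigh the tenth of anionic lipid comfortably. DOPC, DOTAP and DPSH at about 65:25:10 is a sensible start, provided the zeta potential is positive after the column. The gold-free controls get the same lipids, since composition can affect leakage. Then, because opposite charges can also clump vesicles, I would confirm at each loading that gold floats with the liposomes in a density gradient without forming aggregates. Only preparations that pass go on to irradiation and the twofold rule. Low release from those would be real evidence against anchored gold in this membrane at these pulse settings.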